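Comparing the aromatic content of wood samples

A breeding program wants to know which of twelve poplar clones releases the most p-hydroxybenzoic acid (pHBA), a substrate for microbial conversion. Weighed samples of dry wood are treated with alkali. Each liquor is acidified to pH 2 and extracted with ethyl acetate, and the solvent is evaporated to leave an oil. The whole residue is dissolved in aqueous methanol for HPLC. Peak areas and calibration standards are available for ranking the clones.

Extraction at pH 2 suits this purpose. Well below its pKa, pHBA is mostly uncharged and passes readily into ethyl acetate. Other acids pass with it, which matters when the oil is neutralized and fed to bacteria, because the additional base loads the culture with inhibitory cations. Here the entire residue becomes an analytical sample. No cells encounter it, and the column separates the components, so the usual workup should be kept.

Fit a calibration line to the standards and read each sample's concentration from its peak area, diluting any sample that falls above the range. Calculate released pHBA as concentration × final sample volume × dilution factor, divided by dry wood mass. If only part of a liquor was extracted, correct for that fraction.

Confirm that the pHBA peak is resolved from its neighbors, and carry a blank and a spiked sample through the procedure to check contamination and recovery. Rank the clones by mean milligrams of pHBA per gram of wood, reporting the variation among independent preparations so that close values are not overinterpreted.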